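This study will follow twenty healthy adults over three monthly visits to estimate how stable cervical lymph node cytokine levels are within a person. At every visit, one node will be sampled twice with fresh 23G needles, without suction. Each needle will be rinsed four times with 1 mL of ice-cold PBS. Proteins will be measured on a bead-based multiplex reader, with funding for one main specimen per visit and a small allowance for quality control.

**Primary specimen.** We will analyze the first rinse of the second pass at every visit. Although first passes often look cleaner, their recovery tends to be lower and more erratic. After roughly hundredfold dilution, that variation could be mistaken for monthly change. Rinses will be spun at 400 g for five minutes and their supernatants frozen individually at −80°C, since pooling would lower concentrations. Color will be logged but will not determine exclusion.

**Blood contribution.** In a subset, an identical needle filled with finger-prick blood will be rinsed with 1 mL of PBS and handled the same way. Detection will mean exceeding the analyte's detection limit, for all specimen types. Proteins detected only in the aspirate will be counted and reported as apparently enriched, with no claim about their source.

**Verification.** Evidence for this choice of pass is sparse and comes from another platform. Before the main run, we will compare both first rinses from several participants on that count, overall abundance, and between-person correlation, then fix the choice for all visits.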